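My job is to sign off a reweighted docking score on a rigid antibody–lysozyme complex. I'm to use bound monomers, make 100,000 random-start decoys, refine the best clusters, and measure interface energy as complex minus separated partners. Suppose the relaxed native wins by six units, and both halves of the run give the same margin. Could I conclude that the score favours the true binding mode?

Noise from the monomers' internal energies would be the obvious concern, but subtracting the separated partners deals with that.

I'm less comfortable that the winner is planted while its challengers are left to luck. Brief searches find the accessible minima again and again, and may never touch a narrow, deeper one. Two samples with the same blind spot will agree.

So my matching halves would show only that the procedure repeats itself. A false funnel below the native could be absent from both, making the six-unit lead an overestimate and my approval wrong. I'd have to write "inconclusive".

For a verdict, I need competitors from low-resolution replica exchange. I'll use three temperatures covering bound to unbound, and four independent runs of five million steps. After removing the hottest level and interchain scores above +10, I'll refine every remaining pose and compare with 1,000 matching native refinements. I'll sign provisionally only if replicas keep binding and unbinding, the runs cover the same regions, and the native basin is still clearly deepest.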